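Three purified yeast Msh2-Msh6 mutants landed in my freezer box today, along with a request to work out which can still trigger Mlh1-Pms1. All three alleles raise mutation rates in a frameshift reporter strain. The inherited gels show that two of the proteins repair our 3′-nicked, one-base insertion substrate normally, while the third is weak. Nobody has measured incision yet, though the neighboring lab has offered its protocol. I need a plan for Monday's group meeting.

The two apparently normal proteins need the most thought. Before proposing that they fail at some later step in cells, I should ask whether our buffer flatters them. At 100 mM KCl, a mutant can repair normally, through Mlh1-Pms1, despite an activation defect that is obvious at 140 mM. An endonuclease-dead control wouldn't warn me. Borrowing the neighbors' protocol unchanged could also create a false contradiction if its salt differs from ours.

I'll start with a spreadsheet that sums concentration times volume for every addition and divides by the volume at that stage. Storage buffers count, and dilute preps bring more, so I'll top up the other tubes to match.

Next I'll titrate Exo1 from around 0.2 nM, with 5 nM DNA, until tubes lacking Mlh1-Pms1 show hardly any repair. Otherwise excision could go the long way round the plasmid. DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC get a ten-minute head start at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese. I mustn't hold the metals back until the other proteins go in.

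The heart of the plan is a grid of all four proteins, including wild type, at both 100 and 140 mM total KCl in both assays. Should wild type sag at 140, I'll step down to the highest level where it holds. For incision I'll drop Exo1, RPA and polymerase, stop at thirty minutes, and probe the nicked strand after a denaturing gel. That may catch partial defects that two-hour repair smooths over.

After three independent runs, each grid entry gets (mutant − background)/(wild type − background), labeled with its KCl. I'm looking for ratios that sink as salt climbs. Wherever assays disagree, I'll try to flip both, adding salt to the pass and removing it from the failure.

On Monday I'll say that 140 mM is only a lightly supported starting value. A mutant that passes everything may lack a function these assays don't need, so the reporter results still stand.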